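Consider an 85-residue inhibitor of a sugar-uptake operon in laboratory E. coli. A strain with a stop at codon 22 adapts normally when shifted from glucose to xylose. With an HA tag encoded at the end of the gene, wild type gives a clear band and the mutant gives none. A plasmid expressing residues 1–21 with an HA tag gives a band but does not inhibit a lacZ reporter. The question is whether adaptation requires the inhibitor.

These observations arise from three different molecules. Wild type makes the whole protein with its tag, the plasmid makes a short fusion, and the mutant releases 21 residues before the ribosome reaches the tag. Neither check examined that last molecule. HA adds nine residues, nearly half the peptide's length, and may spoil its folding, binding or localization. The fusion's band proves only accumulation. The mutant could thus be adapting normally because it still has a fully active inhibitor.

The remedy is to compare the untagged allele with one that yields no peptide.

1. **Inventory the products.** Include residues 1–21 and anything initiated at later in-frame starts.
2. **Construct a true null.** Use a stop at codon 2 if nothing can restart downstream, remove all in-frame starts, or delete the gene without disturbing overlapping ones. Removing only the first start may leave a shorter protein.
3. **Measure in parallel.** Assay wild type, the exact codon 22 allele with nothing fused to its peptide, the null and empty vector. Nearly identical transcripts help separate peptide effects from RNA effects.
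4. **Scale the result.** Using normalized reporter activities, calculate (null − mutant)/(null − wild type). A figure close to zero supports loss of inhibition. A figure close to or above one means inhibition survives.
5. **Validate any fusion.** It must behave like an otherwise identical untagged construct. A second tag, or a tag at the other end, may be just as disruptive.
6. **Shift the null to xylose.** If only the null adapts poorly, test whether the untagged fragment rescues it. If it also adapts normally, the inhibitor is dispensable for this shift.

The basis for this precaution is one plasmid-expressed protein whose free peptide was never directly detected, so step 3 must decide each new case. Pending these tests, state that truncation at codon 22 caused no detectable defect, that the remaining peptide may be active, and that the need for the protein is unresolved.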